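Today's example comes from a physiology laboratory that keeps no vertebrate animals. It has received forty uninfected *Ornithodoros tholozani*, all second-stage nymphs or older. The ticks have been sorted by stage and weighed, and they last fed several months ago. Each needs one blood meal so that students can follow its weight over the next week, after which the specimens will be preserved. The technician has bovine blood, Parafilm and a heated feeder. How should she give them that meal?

She should use the membrane feeder in the usual way. This species does have a stage that feeds poorly through membranes, namely the larva, which appears too small to attach. Larvae are therefore immersed in blood overnight. But look at what arrived. Every tick is at least a second-stage nymph, and these stages can feed through Parafilm. Nobody is raising offspring, so there will be no larvae to feed.

Let us go through her preparation. She first checks that the bovine blood is heparinized, no more than a week old and PCR-negative for *Borrelia*. The ticks arrived uninfected, and their meal should keep them that way.

Next she gives the film the smell of a host. Working in a fume hood, she extracts lipids from dog hair in 2:1 chloroform and methanol. The hair must be free of acaricides, since residues could poison the ticks. She coats the side of the Parafilm that the ticks will stand on and lets the solvent evaporate completely. She also uses hair from one dog throughout, because a change of donor might affect the ticks, although the evidence for that is slight.

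Then she sets the membrane over 1.5 mL of blood at 37°C, adds five ticks of the same stage, and leaves them for an hour. That is a sensible period because their natural meal takes an hour or less. Does she need to puncture the film? Holes made with a 23-gauge needle are for first-stage nymphs, and she has none, so it stays intact.

Finally, she records which ticks engorged, weighs them, and keeps them in darkness at 25°C and 80% relative humidity. Some may refuse the meal, which is ordinary in artificial feeding. The students can begin their measurements with those that fed.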